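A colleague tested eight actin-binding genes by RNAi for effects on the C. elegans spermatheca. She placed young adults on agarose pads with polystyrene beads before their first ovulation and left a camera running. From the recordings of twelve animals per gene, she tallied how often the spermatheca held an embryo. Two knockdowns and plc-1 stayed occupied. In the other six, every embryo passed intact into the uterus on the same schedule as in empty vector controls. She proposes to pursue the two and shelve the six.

A hasty verdict from occupancy can discard a real regulator. That risk arises when worms crawl freely until they are killed for scoring, because a knockdown can look normal in such a count and still fail most transits when held still. Body movement may help push embryos out, although that explanation is untested and the evidence for such misses is thin. Negatives from crawling animals therefore need filming under immobilization before they are dropped.

Her animals, however, were on bead pads before they first ovulated. Crawling could not have helped any transit she scored, and her recordings show the embryos reaching the uterus on time. Her controls also behaved properly: empty vector animals emptied the spermatheca, so the mount was not blocking transit, and plc-1 animals showed that trapping was detectable.

Her reading stands, and she needs no further round of imaging to act on it. She should follow up the two genes as defective under immobilization and shelve the six as showing no detected defect, with the usual caveat that RNAi may be incomplete.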